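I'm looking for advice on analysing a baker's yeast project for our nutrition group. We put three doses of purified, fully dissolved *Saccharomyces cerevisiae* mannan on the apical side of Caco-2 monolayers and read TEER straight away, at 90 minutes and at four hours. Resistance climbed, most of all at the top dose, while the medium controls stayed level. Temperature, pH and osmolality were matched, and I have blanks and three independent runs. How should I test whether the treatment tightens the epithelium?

Most people would start by normalising TEER to baseline and comparing each dose with the medium control, and that is the right plan here.

The occasion for distrusting an early, dose-dependent climb is an experiment with living yeast on the cells. For roughly six hours, harmless and harmful species alike can lift resistance, even over junctions that are loosening. A buildup of yeast on the surface is the suspected reason, and such experiments need a dye-flux readout. You applied a dissolved polysaccharide, which contains no cells to settle or divide.

Remove the blank resistance from every value, then calculate 100 × TEER(t) / TEER(0) for each insert. Average the replicate inserts within each run, so that your sample size is the number of independent runs. Fit dose and time with a model that accounts for run and for repeated readings, and report each dose's difference from control with a confidence interval. If the increase is reliable, conclude that mannan tightened the monolayers' barrier to ions under these conditions.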